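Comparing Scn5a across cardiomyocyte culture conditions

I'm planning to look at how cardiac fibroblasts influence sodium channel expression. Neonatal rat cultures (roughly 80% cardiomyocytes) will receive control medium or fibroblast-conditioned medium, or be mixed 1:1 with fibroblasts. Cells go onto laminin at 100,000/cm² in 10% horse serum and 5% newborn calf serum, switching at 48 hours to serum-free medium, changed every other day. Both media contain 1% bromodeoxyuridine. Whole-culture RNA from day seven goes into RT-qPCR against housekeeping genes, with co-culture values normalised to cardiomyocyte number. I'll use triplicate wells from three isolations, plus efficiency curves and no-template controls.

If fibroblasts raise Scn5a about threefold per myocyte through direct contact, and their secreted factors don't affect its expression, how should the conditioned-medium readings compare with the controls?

Let's start with what goes into the tube. Scn5a comes almost entirely from myocytes, while housekeeping RNA comes from every cell. Our reading is therefore roughly expression per myocyte multiplied by the myocytes' share of the reference RNA.

Could conditioned medium change that share by making the resident fibroblasts divide? If we start with 80 myocytes and 20 other cells and assume similar RNA contributions, one extra doubling of the others lowers the share from 80% to 67%, giving about 0.83 of control. To halve the reading, we would need a sixfold expansion. But bromodeoxyuridine is present throughout to suppress that growth, and serum is withdrawn at 48 hours. Any differential expansion should be small.

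What else does the bromodeoxyuridine do? It can alter differentiation and harm cells that incorporate it, but these myocytes replicate little DNA, and both groups receive it. We should read 1% as a dilution of stock, with a usual final concentration near 0.1 mM. A literal 1% weight per volume would be about 33 mM and probably toxic, so the protocol should state the molarity. Laminin, the early serum and its withdrawal can all influence baseline maturation, but they too are shared, and feeding every other day limits nutrient depletion.

Could the resident fibroblasts trigger the contact effect themselves? They probably do to some extent, but equally in control and conditioned wells. Conditioned medium would need to create many more contacts to raise the ratio, which is unlikely with proliferation restrained.

We should therefore expect conditioned-medium readings about equal to controls, with a fold change near one and a ΔΔCt near zero. The contact-driven increase belongs to the co-culture, where added fibroblast RNA dilutes the raw signal and the myocyte correction matters. The conditioned-medium comparison should need no such correction.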